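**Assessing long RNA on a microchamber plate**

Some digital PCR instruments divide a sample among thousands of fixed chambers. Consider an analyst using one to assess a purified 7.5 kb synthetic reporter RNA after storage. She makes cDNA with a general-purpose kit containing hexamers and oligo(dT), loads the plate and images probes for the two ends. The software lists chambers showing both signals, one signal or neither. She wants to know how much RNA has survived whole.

Chamber patterns record which sequences were physically joined when the plate was filled. Here the plate received cDNA. Hexamers start copies internally, and copies primed from the tail often stop early, so undamaged RNA can yield disconnected ends. Reading these as storage damage overstates degradation, just as it would in droplets.

The better starting point is to load the RNA itself with a compatible one-step mix and reverse transcribe within the chambers. Both ends then stay together even if they are copied separately.

Next, remove coincidental pairings. If N chambers include n₅ lacking the 5′ signal, n₃ lacking the 3′ signal and n₀ lacking both, linked molecules per chamber equal ln[n₀N/(n₅n₃)]. Dividing by ln(N/n₃) gives the intact proportion of molecules carrying the 3′ target.

In droplets, this approach can approximate electrophoresis for purified synthetic RNA as long as about 9 kb. However, either workflow may miss regions, and laboratories differ for reasons not yet understood. Verify the plate assay with RNA of known integrity.

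For overlapping cellular transcripts under about 3 kb, bulk copying can preserve linkage if it uses SuperScript IV and a single gene-specific 3′ primer.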